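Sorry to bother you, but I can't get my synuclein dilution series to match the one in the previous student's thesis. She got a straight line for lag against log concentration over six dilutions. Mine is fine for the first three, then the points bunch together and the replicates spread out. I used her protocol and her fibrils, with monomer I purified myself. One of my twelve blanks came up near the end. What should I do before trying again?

Check your monomer first. My best bet is that it contains a little aggregate or nucleates more readily than hers. Spontaneous aggregation then overtakes the weakest seeds, so their lags bunch together and scatter. Your late blank fits this, although one in twelve doesn't prove it.

Compare your lags with hers and with that blank:

- If the bunched points rise near the blank's time, or earlier than hers, suspect the monomer. Use freshly size-excluded protein, or pass it through a 100 kDa filter just before use, then remeasure the concentration. Check that the pH and salt match hers.
- If the dilute points are early and you froze your dilutions in water, make them fresh from single-use aliquots of concentrated stock. Freezing and thawing in water can shorten lags, especially for the weakest seeds, which flattens that end of the line. This may not hold for every fibril preparation, so run fresh and frozen dilutions side by side to check.
- If even your first three points are slower than hers, the fibrils have probably clumped or lost activity in storage. Sonicate a fresh aliquot with her settings. Cold storage can damage synuclein fibrils, so ask how they were kept.
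- If the top points match but the dilute ones are late or sometimes negative, you may be losing seed on plastic. Dilute just before use in low-binding tubes, mixing well and changing tips at each step.
- If blanks come up mainly beside strongly seeded wells, suspect carryover. Load and cover the blanks first, and add seeds from weakest to strongest.

Before repeating the whole series, run one plate comparing your current monomer with the filtered version, plus her batch or another trusted one if available. Give each a high, middle and low dose of freshly sonicated seed in quadruplicate, and at least eight blanks. If filtering separates the low doses and quiets the blanks, you have your answer. If only the trusted batch works, repurify yours. If all are slow, make fresh fibrils.

Also check that you define lag as she did and use the same diluent, and ask for her raw curves, including blanks. Some scatter is unavoidable when wells receive very few seeds, so if it persists, fit only the linear range and report the fraction of positive wells below it.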